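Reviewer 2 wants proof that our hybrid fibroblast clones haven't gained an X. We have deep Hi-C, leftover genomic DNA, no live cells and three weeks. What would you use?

I'd use shallow whole-genome sequencing of the leftover DNA, at about 1 to 2x, including the parental line if you have it.

- Plot X coverage relative to autosomes. Three Xs in a diploid cell give 1.5 instead of 1.
- Pool reads across strain-specific SNPs. A gain shifts the allele ratio from 1:1 to 2:1, and this also catches loss of one homolog with duplication of the other.
- Add unbalanced Hi-C coverage as support only, using just interchromosomal pairs and excluding those joining the two Xs. Divide the X allele ratio by that of the euploid autosomes, expecting about 1. Pairs within a chromosome can overcount the inactive X and mimic a partial gain, even after normalizing to the parental line.

If sequencing can't return within two weeks, run ddPCR with two or three X loci against two autosomal references, which takes days. Report that there is no detectable gain relative to autosomes, since bulk DNA can miss small subpopulations and whole-genome doubling.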